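When a test gives its full response with only part of a system working, much can break unnoticed. I have been reading about two examples.

Campylobacter cells clump and sink with help from their flagella, yet a partly defective mutant can settle normally in saline. A trace of detergent exposes the difference, possibly by weakening adhesion that was more than sufficient.

Bacterial sensor kinases are signalling enzymes often judged by a reporter gene. Severely slowed variants can still control that reporter completely, and their defects appear when the purified enzymes are timed directly.

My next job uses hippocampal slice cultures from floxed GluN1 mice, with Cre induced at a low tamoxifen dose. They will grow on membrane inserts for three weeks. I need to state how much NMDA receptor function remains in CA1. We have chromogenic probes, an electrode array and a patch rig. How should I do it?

Staining could be my settling test, with expressing neurons probably covering for adjacent blanks. Network firing could be my reporter, sustained by a subset of cells. Either might overstate what remains. Unlike a purified enzyme, though, my sample may be a mixture, so averages won't do.

In intact mice, about half the neurons can lose NMDA currents with little change in staining or behaviour. I can only suspect this in cultures. I will patch individual cells without magnesium, confirm synaptic events, and score whether slow currents survive 20 µM NBQX and disappear in 50 µM D-AP5. Cre-free cultures should be essentially all positive, and I will report the negative fraction across several donors.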